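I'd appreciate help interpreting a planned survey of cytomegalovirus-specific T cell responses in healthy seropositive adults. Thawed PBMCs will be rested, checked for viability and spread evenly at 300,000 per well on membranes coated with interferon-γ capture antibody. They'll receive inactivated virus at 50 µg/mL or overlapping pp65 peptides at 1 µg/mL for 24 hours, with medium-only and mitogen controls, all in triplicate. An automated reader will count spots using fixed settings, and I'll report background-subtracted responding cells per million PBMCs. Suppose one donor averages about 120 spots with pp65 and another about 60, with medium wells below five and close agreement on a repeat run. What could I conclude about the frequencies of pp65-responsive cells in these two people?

Dividing 120 and 60 spots by 0.3 million cells gives about 400 and 200 per million, and subtracting background removes fewer than 17 per million from either.

Merged spots would affect the stronger donor more, so that error would not cancel. However, 120 ordinary spots cover only a small fraction of a membrane, and serious crowding generally requires several hundred. Any loss is probably a few percent and would slightly understate the difference. Density-dependent activation is also unlikely to matter, since both samples are plated equally, at a density giving ample cell contact, and peptides need little processing.

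The donors may also differ in the proportion of T cells among their PBMCs. That could explain part of the difference if results were expressed per T cell, but it does not bias the stated frequency per PBMC.

The first donor therefore has about 400 pp65-responsive, interferon-γ-secreting cells per million PBMCs and the second about 200, a reproducible difference of roughly twofold. These are functional frequencies under the assay conditions, and they do not measure total cytomegalovirus-specific immunity or protection.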